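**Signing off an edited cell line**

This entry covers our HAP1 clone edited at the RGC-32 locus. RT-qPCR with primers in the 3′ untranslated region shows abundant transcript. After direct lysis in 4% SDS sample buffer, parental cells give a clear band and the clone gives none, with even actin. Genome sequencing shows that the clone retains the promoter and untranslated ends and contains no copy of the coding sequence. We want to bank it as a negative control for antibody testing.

Accept the blank lane and use the standard buffer. Abundant mRNA without a band calls for an extraction check when the message could be making protein. In those cases, SDS alone can underreport a weak expresser, and lysis with and without 300 mM NaCl should be compared. This clone has no coding sequence, so there is no RGC-32 for salt to recover. The qPCR signal comes from the untranslated sequence that is still being transcribed.

1. Match the sequencing record to the clone and passage being banked, because the interpretation rests on that genotype.
2. Harvest parental and edited cells during exponential growth for the routine batch blot. Wash twice with cold PBS to remove serum proteins.
3. Add about 50 µL of ordinary 4% SDS sample buffer per million cells. Sonicate to reduce viscosity and heat both samples identically, so that they load comparably.
4. Run equal cell equivalents in neighboring lanes and probe for RGC-32 and actin. The parental band shows that detection worked, and actin shows that the clone's lane was loaded.
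5. Pass the batch if the band is again confined to the parental lane. Proteasome inhibition and cycloheximide chases are unnecessary, since there is no product whose turnover could be measured.
6. Test for mycoplasma and freeze early-passage vials, so that users can return to a clean, verified stock.
7. Record the line as a coding-sequence deletion, and file the blot with the primer positions. This keeps later users from mistaking the remaining transcript for a failed edit.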